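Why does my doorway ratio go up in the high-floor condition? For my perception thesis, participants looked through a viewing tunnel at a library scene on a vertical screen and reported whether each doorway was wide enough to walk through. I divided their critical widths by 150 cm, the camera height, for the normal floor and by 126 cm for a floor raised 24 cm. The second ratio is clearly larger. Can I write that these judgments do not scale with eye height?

You can't conclude that yet, because your participants may never have experienced a 24 cm drop. Felt eye level can move up with the floor, erasing something like a quarter to a half of the change. Even baseline eye height can be off by roughly a quarter in either direction, so you need individual measurements.

Bring people back to the same posture and tunnel, and show each scene with a 90 cm doorway. Have them place a thin horizontal line at their eye level ten times per scene, starting equally often from the top and bottom. Shuffle the scenes and add a blank screen to check for general bias.

Take the screen distance h from that scene's doorway base to the mean line position. Compute H = h × simulated doorway distance / screen distance, then divide each critical width by its own H.

Present both ratios, with confidence intervals on their within-person changes. If only the geometric ratio shifts, that fits subjective scaling. The evidence for that account is still modest, though, and a wide interval spanning zero does not establish constancy.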